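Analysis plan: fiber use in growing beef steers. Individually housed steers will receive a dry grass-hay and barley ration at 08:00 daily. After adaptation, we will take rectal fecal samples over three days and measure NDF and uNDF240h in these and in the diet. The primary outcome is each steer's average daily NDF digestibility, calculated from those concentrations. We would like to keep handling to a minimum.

Collection times will be validated before handling is reduced. In dairy cows on comparable feeding, fecal uNDF240h and derived fiber digestibility generally dip during hours 0–4 after delivery and peak near hour 12, so sampling only at feeding could understate our outcome. That evidence is narrow and does not cover steers. We will therefore sample several animals every two hours around the clock and plot the curve. Hour 8 alone, or the mean of hours 12 and 24, will be adopted only if it shows no consistent offset from each animal's equal-dry-weight composite.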